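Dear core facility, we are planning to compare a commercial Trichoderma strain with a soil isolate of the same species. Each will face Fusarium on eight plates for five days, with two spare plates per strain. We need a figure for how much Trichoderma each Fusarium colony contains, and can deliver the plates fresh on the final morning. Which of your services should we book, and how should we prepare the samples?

Thank you for asking before you start. You need the total held in a layered sample, and any method that reads or collects only the outer layer will miss the rest. It can also return the same value for a sparse covering and a packed one.

With Fusarium, the invader can slip in along the agar while the top still looks untouched, and your strains may differ in density where they do show. Plate imaging or a light scrape could thus understate colonization and suggest that the strains are interchangeable when they aren't.

Please book absolute qPCR, and send us whole colonies. Photograph them for reference, then lift all mycelium within each Fusarium margin, including the Trichoderma above and the layer touching the agar. Leave behind anything beyond that margin. Weigh and freeze each harvest in its own tube, and note sporulation, since spores contribute DNA too.

We will homogenize each harvest, extract a weighed portion and amplify a Trichoderma-specific target present in equal copies in both strains. After checking for inhibition, for an efficiency of about 90–110% and for no signal from Fusarium alone, we will report Trichoderma copies per colony for you to compare on a log10 scale.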